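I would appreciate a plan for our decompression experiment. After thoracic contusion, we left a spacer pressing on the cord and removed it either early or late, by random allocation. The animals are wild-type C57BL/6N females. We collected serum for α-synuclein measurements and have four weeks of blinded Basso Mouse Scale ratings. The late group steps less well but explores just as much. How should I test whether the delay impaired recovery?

Use the ratings you already have. They can mislead when a group has altered dopamine signalling, as in Snca knockouts, whose spared circuits may lack drive after injury. You randomized genetically normal mice and only measured α-synuclein, so an agonist challenge is unnecessary.

Verify that the initial impacts were comparable, then model scores by removal time, day and their interaction, with mouse as a random effect. Report the group difference and its confidence interval. Reliably lower scores after late removal indicate poorer recovery. Support any claim about tissue preservation with histology.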